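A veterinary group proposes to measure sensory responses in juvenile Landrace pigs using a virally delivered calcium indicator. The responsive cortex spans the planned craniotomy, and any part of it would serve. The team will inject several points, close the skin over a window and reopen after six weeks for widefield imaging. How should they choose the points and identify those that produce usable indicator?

Choose points toward the midline side of the craniotomy, clear of the sagittal sinus and cortical vessels, and map them against those vessels.

The reasoning starts from the measurement. Above background, recorded brightness is roughly indicator fluorescence multiplied by the transmission of whatever lies over it. Thick bone brings transmission close to zero, so darkness alone cannot distinguish absent indicator from covered indicator.

In young Yucatan minipigs, lateral sites end up under bone after 1–3.5 months, while medial sites stay visible. This rests on limited observation, with no settled cause or safe margin. Whether Landrace pigs behave alike is not established, and comparing the map with the opening at six weeks provides the check. Since any point would serve, medial placement costs little compared with an even spread.

Brightness reflects expression only once transmission is restored. Locate each point, and if it is covered, extend the craniotomy and resecure the window. If it is exposed but dark, remove any opaque membrane and replace the window. Inject medially, and reject no point until it has been seen unobstructed.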